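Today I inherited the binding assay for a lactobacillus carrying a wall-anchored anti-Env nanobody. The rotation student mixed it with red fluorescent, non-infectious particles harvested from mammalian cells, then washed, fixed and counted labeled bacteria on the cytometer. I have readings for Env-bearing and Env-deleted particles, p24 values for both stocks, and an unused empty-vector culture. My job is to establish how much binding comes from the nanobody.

First I need a trustworthy background. Particles lacking Env can adhere more than those carrying it, probably through producer-cell glycoproteins meeting bacterial lectins, so subtracting them could hide real capture. I'll dissolve methyl-α-D-mannopyranoside at 9.7 mg/mL (50 mM) in PBS with 2% BSA for binding. That should cut their adhesion around fivefold while sparing capture, unless our nanobody recognizes mannose. Strains may differ, so all four strain and particle pairings get tested at equal p24, with and without sugar. My answer will be the display strain's Env-bearing signal minus the empty-vector strain's, both in sugar.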